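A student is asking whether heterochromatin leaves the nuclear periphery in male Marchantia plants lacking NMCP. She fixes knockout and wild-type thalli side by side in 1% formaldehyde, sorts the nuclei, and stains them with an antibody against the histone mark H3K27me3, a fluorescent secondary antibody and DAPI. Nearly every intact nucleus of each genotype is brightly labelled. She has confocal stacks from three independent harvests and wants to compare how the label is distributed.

**Question 1. Does she need to prepare new samples with a different fixation?**

No. Fixation is a particular concern in DNA FISH, where a formaldehyde concentration that works for wild type can abolish a repeat's signal in the NMCP knockout. For that assay, one starts at 0.1% and tests a series in both genotypes. She is detecting a protein with an antibody, so no DNA has to be denatured and no probe has to hybridize. Immunostaining works at 1% in these plants, and both of her genotypes are well labelled. She should keep her preparation.

**Question 2. How should she make the comparison?**

She should follow the ordinary procedure. First, she confirms that a control without primary antibody is dark and that the stacks share the same settings and are not saturated. Second, she hides the genotype labels and outlines intact nuclei in the DAPI channel. Third, she subtracts background and divides each nucleus into three concentric shells of equal volume, which allows for differences in nuclear size. Fourth, she divides the antibody intensity in the outer shell by that in the whole nucleus. Fifth, she calculates the same fraction for DAPI and divides the antibody fraction by it, giving peripheral enrichment relative to DNA. Finally, she averages by genotype within each harvest and reports the difference with a confidence interval, treating harvests as the replicates.

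**Question 3. What can she conclude if enrichment is consistently lower in the knockout?**

She can take the result at face value: chromatin carrying this mark is less concentrated at the periphery without NMCP. The samples were treated alike, and there is no sizeable group of unlabelled nuclei missing from the comparison. Her conclusion concerns the marked chromatin as a whole, because the antibody does not identify individual loci.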